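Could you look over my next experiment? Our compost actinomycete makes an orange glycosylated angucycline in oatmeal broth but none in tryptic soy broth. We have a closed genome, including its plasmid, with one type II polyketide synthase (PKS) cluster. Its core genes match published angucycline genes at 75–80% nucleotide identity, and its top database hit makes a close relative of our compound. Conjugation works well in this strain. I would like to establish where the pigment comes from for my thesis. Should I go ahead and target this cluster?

Yes, go ahead. Moderate core gene scores can mislead when several type II clusters compete, because they reflect ancestry more than product structure. A weaker match with the right decoration genes may then make the whole molecule. Your closed genome contains just one candidate, so there is no ranking to get wrong.

First, annotate it as usual. Confirm that the ketosynthase, chain length factor and acyl carrier protein are intact. Locate the sugar pathway and glycosyltransferase by tblastn with characterized proteins, which will also help you set the boundaries for cloning. Provisionally assign the pigment to this cluster.

Second, compare its transcripts in your two broths, sampling just before and during pigment formation. You would expect higher expression in oatmeal. If production becomes unreliable, overexpress a SARP family activator in several media, with an empty-vector control in each.

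Third, make an in-frame deletion of the ketosynthase or chain length factor. Grow the parent, mutant and complemented mutant side by side in oatmeal broth and analyze their extracts by LC-MS. Put most of your effort here, because loss and restoration of the compound will carry your thesis claim.

Fourth, if you want to show sufficiency, transfer the entire cluster into another host and test it with and without the activator. Transferred clusters can remain silent, so a colorless culture would not show that another locus is needed.

In all these extracts, also look for mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. The genes that form them need not be in your cluster.

Evidence on how well sequence predicts these products is limited, and laboratories have had mixed results, so let the deletion be your own check. You can design its primers now.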